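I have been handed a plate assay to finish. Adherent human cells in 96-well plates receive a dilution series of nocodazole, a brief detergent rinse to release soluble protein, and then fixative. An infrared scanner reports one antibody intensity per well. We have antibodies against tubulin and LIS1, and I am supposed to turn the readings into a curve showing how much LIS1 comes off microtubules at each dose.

The scanner sums the whole well, and the nuclei are still in it. My change in signal will therefore be the gain on other retained structures minus the loss from microtubules. That matters for LIS1, which can rise after nocodazole along with dynein, dynactin and BICD2, apparently by moving to the detergent-resistant nuclear envelope. My curve could climb while the microtubules disappear. Subtracting the top dose as background won't help, because that background itself depends on dose.

So what do I need? First I'll confirm that tubulin and MAP4 fall, starting with 6 µM for an hour against vehicle. I'll normalise to cell number and never to a dynein subunit. Then I'll put matching wells under a microscope, with and without drug, both before and after extraction, and score LIS1 at the nuclear rim separately from the cytoplasm.

The effect may vary with cell type and cell-cycle stage, so I must measure it in our cells. If the rim brightens, I'll label the curve "retained LIS1", since it cannot measure microtubule binding alone.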